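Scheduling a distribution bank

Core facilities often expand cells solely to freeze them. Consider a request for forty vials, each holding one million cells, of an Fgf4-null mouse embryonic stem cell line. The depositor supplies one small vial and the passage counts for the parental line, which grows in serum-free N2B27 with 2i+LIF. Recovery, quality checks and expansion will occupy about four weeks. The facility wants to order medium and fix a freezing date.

The significant detail is that cells lacking FGF4 would spend weeks without serum, on a timetable borrowed from their parent. Such mutants can slow severely during extended serum-free 2i+LIF culture. Although the medium already inhibits MEK downstream of FGF4, parental counts may greatly overestimate the harvest.

Order fetal bovine serum and include it at 10% from the thaw onward. Grow the cells on fibronectin, retaining 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF.

Fix the freezing date only after counting the mutant itself, since serum may not fully restore growth. Calculate F as cells recovered divided by cells plated, and split no more thinly than 1:F. With three passages remaining, forty vials require at least 40,000,000/F^3 cells, or 625,000 if F is 4.

Tell recipients to maintain the line with serum and remove it at least one day before experiments, because it can mask the cells' own signals. The slowdown is known only from one laboratory's experience in one background, so chart cumulative doublings throughout production.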